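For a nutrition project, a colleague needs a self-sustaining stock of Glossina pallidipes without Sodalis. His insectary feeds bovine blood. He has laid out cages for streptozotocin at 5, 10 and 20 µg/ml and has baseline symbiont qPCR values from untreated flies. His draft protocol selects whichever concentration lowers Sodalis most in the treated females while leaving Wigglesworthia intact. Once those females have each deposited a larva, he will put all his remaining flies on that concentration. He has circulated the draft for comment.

Choose the dose by counting larvae per surviving female through at least the second cycle, alongside untreated controls. Both of the draft's safeguards can pass in flies that are becoming sterile. In G. morsitans morsitans, 2.5–20 µg/ml permits a first larva and leaves Wigglesworthia density unchanged, yet the ovaries waste away and deposition stops.

Replace the proposed concentrations with a narrow range around 0.5 µg/ml, which sustains breeding and yields cleared progeny in that species. That figure comes from a single colony on horse blood, so it needs this local pilot. Medicate every meal from emergence, about every 48 hours, and mate females on day three or four.

Judge clearance in the progeny. Retain every cycle's pupae separately, and test the emerging flies by single-copy qPCR and microaerophilic culture against untreated positives. Check the other symbionts per host genome against age-matched flies. Adopt the lowest dose that combines clearance with continued breeding, and size cages from its yield. Then intercross cleared flies without antibiotic, verify the next generation and retest fortnightly.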